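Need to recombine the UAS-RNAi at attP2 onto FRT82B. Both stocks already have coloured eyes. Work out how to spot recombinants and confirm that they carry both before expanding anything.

Ignore eye colour and use G418 resistance for FRT82B, which carries neo, and the yellow+ body marker for attP2. The sites are at 82B and 68A, so expect roughly one in ten resistant flies to carry both.

1. Check that both stocks and your third chromosome balancer stock are yellow mutant on the X, with no other y+ marker. If not, cross that background in first or use the PCR route below.
2. Cross RNAi to FRT82B and collect virgin RNAi/FRT82B daughters, since males don't recombine.
3. Cross these to y w; TM3/TM6B males on food with about 0.5 mg/ml G418. Potency varies, so include the FRT stock, which should survive, and the RNAi stock, which should die.
4. Pick about ten surviving males with dark bodies and TM6B. Cross each singly to balancer virgins on normal food.
5. Once larvae appear, PCR each father for neo and for the RNAi vector, ideally with one hairpin-specific primer, because y+ only marks the landing site. Run both parental stocks as controls.
6. Intercross the y+ TM6B progeny from two or three double-positive males, keeping the lines separate.
7. Before expanding, cross each to hs-FLP; FRT82B ubi-GFP, heat-shock larvae for an hour at 37°C and look for twin spots. Also check that a Gal4 driver gives the same phenotype or knockdown as the original RNAi line.

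If G418 is troublesome or yellow can't be scored, set up about 60 single males from normal food and screen by PCR. Around 5% should carry both. If your FRT chromosome has a mutation on 3R, confirm that too, by failure to complement a known allele.

Bear in mind that attP2 is on 3L, so FRT82B recombination won't make the RNAi homozygous or confine it to clones. That's fine for MARCM, where loss of Gal80 restricts expression, but with an ordinary driver you'll get knockdown throughout its domain.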